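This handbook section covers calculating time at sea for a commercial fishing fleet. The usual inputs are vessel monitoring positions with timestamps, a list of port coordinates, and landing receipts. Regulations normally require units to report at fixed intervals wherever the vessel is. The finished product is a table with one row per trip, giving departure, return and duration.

1. Tabulate gaps near ports. Despite the regulations, roughly one trip in eight can lack an in-port record at one end, so polygons alone merge or mistime trips.
2. Resolve gaps, since flags repair nothing. Calculate gap − (distance to port before + distance after)/transit speed. Split inbound-then-outbound tracks when the remainder allows a stop, tuning per port because approaches differ.
3. Match receipts to corroborate each call, rejecting unreachable ports.
4. Set both boundaries using travel time to the dock, because splitting midway through a gap counts moored hours as sea time.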